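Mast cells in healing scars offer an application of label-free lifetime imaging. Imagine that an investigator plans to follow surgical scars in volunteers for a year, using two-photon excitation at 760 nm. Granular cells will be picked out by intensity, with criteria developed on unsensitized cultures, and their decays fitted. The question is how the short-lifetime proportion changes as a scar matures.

A quick tally could overstate the short-lifetime proportion. In healthy forearm dermis, these presumed mast cells are roughly 2.5 times brighter than long-lifetime ones, opposite to unsensitized cultures. Scars need their own check, so compare both groups there at matched depth and power.

Keep the settings if the faintest cells lie well above threshold and background. Otherwise, try a lower threshold or longer exposure within verified safety limits. Because neither is proven to recover mast cells, count new objects only after checking morphology and lifetime, and report any dependence on settings.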